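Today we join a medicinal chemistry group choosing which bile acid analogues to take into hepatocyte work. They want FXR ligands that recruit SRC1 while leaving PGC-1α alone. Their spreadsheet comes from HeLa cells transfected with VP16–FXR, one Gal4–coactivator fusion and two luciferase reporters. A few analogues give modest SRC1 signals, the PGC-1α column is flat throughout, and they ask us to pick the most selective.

Notice that nobody transfected RXR. You might say that Gal4 binds the DNA, so why supply FXR's partner? The reason is that dimerization is coupled to ligand and coactivator binding. Without extra RXR, HeLa cells can show no PGC-1α recruitment even with a potent agonist, while a little SRC1 signal survives. An ordinary agonist then looks selective, and weaker ones vanish from your shortlist.

So we postpone the ranking. For both coactivators, we pilot vehicle, a strong agonist and a weak one, with and without unfused RXRα. We titrate around 5 ng per well in 96-well format, keeping total DNA level. We dose a day after transfection and read the following day. Fold change is firefly over Renilla with ligand, divided by the same ratio with vehicle in that mix.

Then we fix the lowest dependable RXR dose, check baselines and an empty VP16 control containing RXR, and rerun the analogues. How widely this requirement holds is uncertain, which is why we pilot. A preference that persists with RXR present is worth following into hepatocytes.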